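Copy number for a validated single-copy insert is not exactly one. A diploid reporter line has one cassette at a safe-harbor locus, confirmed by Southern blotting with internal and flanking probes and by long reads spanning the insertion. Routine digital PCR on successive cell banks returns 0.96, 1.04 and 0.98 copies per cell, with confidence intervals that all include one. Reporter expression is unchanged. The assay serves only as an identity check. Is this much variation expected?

Yes. Values of 0.96, 1.04 and 0.98 are what a stable single-copy insert should give. They average 0.99, show no trend, and have confidence intervals that all include one.

Digital PCR estimates copy number from the ratio of two measured concentrations, each with its own sampling error, so it rarely returns an exact integer. Scatter of a few percent is normal, and the Southern blots and long reads have already established the structure of the locus.

For routine bank testing:

- Set an acceptance window in advance. About 0.8 to 1.2 copies per cell is reasonable and clearly separates one copy from zero or two. It is also a better rule than requiring every 95% interval to include one, which about one good run in twenty will fail by chance.
- Keep the reference assay and DNA input consistent, and run an aliquot of the validated DNA alongside each new bank.
- Repeat any result outside the window, and investigate only if it reproduces, values drift steadily across banks, or reporter expression changes.

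All three banks can be recorded as consistent with one copy per diploid genome, with no further testing.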